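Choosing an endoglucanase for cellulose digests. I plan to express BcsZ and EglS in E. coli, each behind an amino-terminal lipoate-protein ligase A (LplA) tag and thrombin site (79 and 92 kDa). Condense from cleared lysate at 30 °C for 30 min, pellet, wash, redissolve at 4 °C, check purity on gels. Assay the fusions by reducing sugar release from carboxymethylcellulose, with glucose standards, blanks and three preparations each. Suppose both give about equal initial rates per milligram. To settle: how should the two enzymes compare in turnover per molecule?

I picture myself as one of these fusion molecules, folded in the cytoplasm and then released into lysate. For half an hour at 30 °C, my LplA portion gathers with its neighbours, and I am spun down and washed. That is mild treatment for a bacterial endoglucanase. At 4 °C I disperse again, while irreversibly aggregated molecules tend to stay behind. Coming back into solution doesn't prove I am active, but nothing so far should have unfolded me.

Does my roughly 38 kDa tag get in the way? It is attached at one end through a cleavage linker, while my catalytic domain folds as its own unit and binds a flexible, soluble chain in an open cleft. Severe obstruction seems unlikely. To conceal a twofold difference between the enzymes, the tag would have to cost one about half its activity while sparing the other. Nothing here suggests that, although a small unequal effect is possible.

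Then I am warmed for the assay, so might I condense again and meet the polymer poorly? Condensation depends on concentration, and I have probably been diluted to roughly micrograms per millilitre to give an initial rate, far below my level in the lysate. I most likely remain dissolved. Comparing rates across two or three enzyme dilutions and after a brief warm spin would readily confirm that.

So, given comparable purity and intact bands on the gels, I would simply convert mass to moles. A milligram contains about 12.7 nmol of the 79 kDa BcsZ fusion and 10.9 nmol of the 92 kDa EglS fusion. Equal rates per milligram mean that EglS turns over about 92/79, or 1.16 times, as fast per molecule. That roughly 16% edge makes them practically similar. It is an apparent turnover for the fusions on carboxymethylcellulose under these conditions, so I would make the final choice on the cellulose you intend to digest.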